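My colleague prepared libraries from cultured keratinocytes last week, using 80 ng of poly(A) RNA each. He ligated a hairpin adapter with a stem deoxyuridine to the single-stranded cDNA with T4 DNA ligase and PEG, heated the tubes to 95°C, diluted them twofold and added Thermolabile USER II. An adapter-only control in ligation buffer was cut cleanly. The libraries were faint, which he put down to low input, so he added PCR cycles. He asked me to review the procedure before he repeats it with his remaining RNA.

The step to change is adding USER II to the spent ligation. Expect only about a tenth of the ligated product to open there, however well free adapter cuts. Closed hairpins amplify poorly, and additional cycles are unlikely to restore the lost complexity. Purifying first sacrifices roughly a tenth of the material, possibly more at trace input, for around eight times more cleaved template.

He should keep the stem deoxyuridine, which cleaves better than one in the loop. Next time he should bring the cooled 20 µL ligation to 50 µL with water, purify it on an RNA Clean & Concentrator column and elute in 16 µL water. He should add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), incubate at 37°C for 15 minutes, purify again and retitrate the PCR cycles.

The cause of the inhibition is unknown, so his control should be a defined-length cDNA mimic taken through every step, including heating. On a denaturing gel with equal loading, its intact ligated band gives the cleaved fraction as 1 − (treated intensity / untreated intensity).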